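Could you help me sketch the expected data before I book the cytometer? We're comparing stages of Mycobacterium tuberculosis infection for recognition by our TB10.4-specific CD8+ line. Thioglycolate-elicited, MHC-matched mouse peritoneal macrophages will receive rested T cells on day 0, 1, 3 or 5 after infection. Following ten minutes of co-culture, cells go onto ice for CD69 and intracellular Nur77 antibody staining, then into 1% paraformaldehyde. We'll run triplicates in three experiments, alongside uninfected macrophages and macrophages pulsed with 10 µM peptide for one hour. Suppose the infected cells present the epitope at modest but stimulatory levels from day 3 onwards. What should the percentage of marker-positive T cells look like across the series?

Nur77 and CD69 staining depend on new transcription and translation after TCR engagement. Nur77 protein takes roughly 30 to 60 minutes to appear, and surface CD69 an hour or two. Chilling at ten minutes stops both before they accumulate.

Expect a flat series at the uninfected background, including days 3 and 5 and even the peptide control.

Extend the co-culture to hours. Modest presentation might give only a small response at two hours, so about three to four is a sensible choice for both markers. You should then see background on days 0 and 1, a modest rise on days 3 and 5, and a strong peptide response.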